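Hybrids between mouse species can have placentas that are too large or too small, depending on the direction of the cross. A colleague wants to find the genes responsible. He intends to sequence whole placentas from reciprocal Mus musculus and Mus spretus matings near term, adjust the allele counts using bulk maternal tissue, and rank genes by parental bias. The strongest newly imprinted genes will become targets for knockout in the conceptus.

The ranking needs changing before anyone makes a knockout. Near term, mouse placenta retains strong maternal bias after bulk correction in some genes that maternal cells express close to invasive trophoblast. The likeliest source is the dam's own RNA, which favours her alleles in either cross direction. If so, a top-ranked target might not be imprinted in the conceptus at all.

He should separate out the X, where maternal bias is expected, and tally maternal and paternal autosomal calls. Validated genes divide about evenly, yet in some crosses every surviving novel call is maternal. He should then look up each new maternal gene in a late placental single-cell or spatial atlas. A lopsided tally or expression in maternal interface cells keeps the gene unresolved. It does not disprove imprinting, since the imprinted gene Tfpi2 is expressed at the interface too.

For an especially attractive growth gene, allelic measurement in purified trophoblast is worth attempting first. The knockout shortlist should draw on validated genes and paternal candidates, with the unresolved maternal genes reported separately.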